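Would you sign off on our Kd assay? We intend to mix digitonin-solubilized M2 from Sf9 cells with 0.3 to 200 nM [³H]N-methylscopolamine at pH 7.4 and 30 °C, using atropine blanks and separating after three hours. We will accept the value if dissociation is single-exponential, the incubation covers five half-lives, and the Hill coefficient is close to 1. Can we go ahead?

Notice that all your criteria are indirect. None involves watching the measured quantity stop changing. Tests like these establish equilibrium only if the simple model behind them is right, and a system with a hidden slow transition can pass them all while it is still drifting.

Your receptor is such a case. It can give single-exponential dissociation and an equilibrium Hill coefficient near 1, yet its sites seem to slip gradually into a lower-affinity state. Binding at three hours is too high, so you would approve a Kd that is too small, a capacity that is too large, or both.

Under your conditions the signal tops out after roughly 20 minutes and then declines for hours. This is easily mistaken for a dying receptor, but the decline ends, with no further change between 9 and 21 hours. Lengthen the incubation to about 15 hours and expect a Kd around 10 nM. Then replace your acceptance criteria with two direct ones. Time courses at low, middle and high ligand concentrations must be flat around the chosen time, and their endpoints must fall on a separately measured saturation curve.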